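In molar ascorbate, a certain positively charged dye barely glows and drives no detectable hydrogen production under light. It works only when clumped, and the ascorbate, supplied to donate electrons, dissolves the clumps, probably by displacing the ions that hold them together. A helper present in enormous excess can thus have a second, unwanted action.

Exercise.

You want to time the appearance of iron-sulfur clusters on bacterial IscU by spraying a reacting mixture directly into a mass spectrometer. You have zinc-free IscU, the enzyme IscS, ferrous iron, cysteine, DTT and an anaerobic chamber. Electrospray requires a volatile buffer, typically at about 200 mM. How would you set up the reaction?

Solution.

The buffer will dwarf every reactant, so even its faint chemical preferences may matter. It corresponds to the ascorbate, and assembly to hydrogen production: a poor choice would make capable proteins seem slow.

Which buffer offends has to be learned by experiment. Ammonium acetate, the customary choice, inhibits this assembly for reasons still unproven. The dye is rescued by adding a salt, but here you replace one. Use deoxygenated 200 mM ammonium formate, pH 8.0, with 10 µM IscU, 20 µM iron, 50 µM cysteine and 2 mM DTT, starting with 0.2 µM IscS. Formate also inhibits partly, so first compare initial slopes at 456 nm against Tris/NaCl, then check your spectrometer's time course against the optical one.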